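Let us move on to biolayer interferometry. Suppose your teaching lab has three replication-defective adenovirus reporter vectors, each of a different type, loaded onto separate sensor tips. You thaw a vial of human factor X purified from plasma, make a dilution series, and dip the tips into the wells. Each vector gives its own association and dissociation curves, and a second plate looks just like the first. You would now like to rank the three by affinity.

Hold that ranking. Plasma-derived factor X can carry active factor Xa, a protease that disturbs measurements on some adenovirus types and spares others. One vial can therefore give a repeatable but unfair comparison. Treat the factor X for all three vectors with the covalent inhibitor GGACK, at 125 µM for 30 minutes on ice. Dialyze it into calcium-containing assay buffer, then measure on freshly loaded tips. The evidence is only practical experience with surface plasmon resonance, but changing instruments removes no protease. Check by running mock-treated protein on separate tips.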